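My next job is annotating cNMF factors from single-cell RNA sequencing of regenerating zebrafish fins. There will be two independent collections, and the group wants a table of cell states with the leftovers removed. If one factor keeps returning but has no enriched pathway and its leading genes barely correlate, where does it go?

I shouldn't bin it yet. In ARID1A-depleted pancreatic cancer cells, such factors carry real biology without marking a shared state. In fins, that is an untested possibility.

I'll shuffle each gene independently across cells, refit the same number of factors 30 times, and ask whether my factor's highest-usage cells correlate less with one another than those of the shuffled factors do. Whether artifacts also pass is unsettled, so I'll seek the same properties in the second collection. Meanwhile, it goes in the table as "recurrent, unassigned", with no state name.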